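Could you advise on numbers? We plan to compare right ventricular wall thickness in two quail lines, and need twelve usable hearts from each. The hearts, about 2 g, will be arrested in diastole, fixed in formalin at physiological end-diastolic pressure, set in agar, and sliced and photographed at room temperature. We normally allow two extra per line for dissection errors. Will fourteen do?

Your allowance depends on whether a thin chamber, filled to its natural capacity, survives processing. That becomes doubtful when watery contents turn to ice, since they expand just as the wall stops yielding. This is probably why small bird hearts frozen with even one predicted stroke volume of O.C.T. can split along the right wall, and why they are given only half a stroke volume, about 0.18 mL per ventricle at your size. Such losses would eat into your spares.

That failure requires freezing, however, and your hearts go from fixative to agar to the blade without it. You have no reason to reduce the fill or to order birds against freezing losses. Take fourteen per line, and fix them all at the same end-diastolic pressure, as planned.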